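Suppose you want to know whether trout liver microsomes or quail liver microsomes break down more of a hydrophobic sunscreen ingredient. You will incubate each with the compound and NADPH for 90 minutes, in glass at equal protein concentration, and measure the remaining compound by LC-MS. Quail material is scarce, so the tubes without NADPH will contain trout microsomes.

**1. Can the trout control serve both species?**

Not unchecked. With 100 µM tamoxifen, non-metabolic loss differs by tens of percentage points between human liver and hamster cell microsomes, even in glass at equal protein. Your compound may behave similarly. If trout controls lose less than quail controls would, you invent quail metabolism, and if they lose more, you hide it.

**2. What should you run and calculate?**

Incubate each species with and without NADPH, alongside a microsome-free blank. Within each species, percent depletion is 100 × (parent without NADPH − parent with NADPH) / parent added. Differences within replicate scatter are unresolved. This pairing is accepted practice, though it has not been compared directly with sharing.

**3. What would justify sharing?**

Incubate both preparations in triplicate without NADPH under assay conditions. Measure starting and final parent against the same dose prepared in extraction solvent. Share only if the species difference and the scatter are both small beside the depletion you need to detect. Otherwise, reserve half the quail material for its own controls.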